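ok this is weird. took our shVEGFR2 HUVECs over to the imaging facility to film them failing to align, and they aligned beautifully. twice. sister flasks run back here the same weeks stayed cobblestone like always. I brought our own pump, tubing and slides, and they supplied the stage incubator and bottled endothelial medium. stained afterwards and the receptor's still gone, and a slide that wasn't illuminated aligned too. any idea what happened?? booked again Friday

My bet is their medium, particularly its base. HUVECs can need VEGFR2 to align in M199 yet align without it in EBM-2, even at the same serum level with no added growth factors. The reason is unknown and it may not hold for complete kit media, but if you use M199, suspect this first. Your controls already argue against lost knockdown or light.

The candidates, likeliest first, are these:

- The medium makes the receptor dispensable or stimulates a remnant too faint to stain. Ask today for the product, base, supplements and lot, plus enough to try at home.
- The shear changed despite identical hardware. Cooler medium is more viscous, and rearranged reservoirs or dampers can alter flow and pulsation. Copy your home layout and measure the flow there.
- The stage incubator changed pH or evaporation, especially if the reservoirs sat outside it. Keep them warm, gassed and humidified, and check pH and volume afterwards.

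The quickest test is to run knockdown and control shRNA cells in both media on your home rig, before Friday if you can. Match passage, confluence and time in the medium, and keep static slides, since rich media can produce elongated swirls that resemble alignment.

On Friday, bring your own medium, equilibrated overnight to limit bubbles. Film knockdowns in yours and theirs on separate loops, with control cells in yours. If you only have one loop, use your medium with knockdown and control slides in series, which is your best chance of getting the movie.

If alignment follows the bottle, that could be a nice result. Compare the two bases with only 2% serum, switching four hours before flow. If the difference disappears, add the differing ingredients to your medium one at a time, starting with FGF2 and VEGF, then serum. Save lysates for a VEGFR2 blot, because rescue by VEGF would point toward residual receptor. If it follows the building, run a slide in a standard incubator there to isolate the stage chamber. You can always fall back on photographing marked fields every few hours at home.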